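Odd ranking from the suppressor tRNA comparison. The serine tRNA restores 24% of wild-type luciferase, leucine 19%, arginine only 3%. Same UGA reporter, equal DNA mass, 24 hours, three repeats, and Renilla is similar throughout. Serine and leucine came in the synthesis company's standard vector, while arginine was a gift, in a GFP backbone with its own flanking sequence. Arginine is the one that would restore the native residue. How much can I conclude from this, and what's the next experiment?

You can conclude that this arginine plasmid performs worse, but not that arginine is the worse suppressor, because tRNA identity is confounded with vector and flanks. Similar Renilla argues against gross differences in transfection or toxicity, but says nothing about tRNA expression. Serine and leucine both work well, and I wouldn't rank 24% against 19% without seeing the spread.

My first suspect is the gift's GFP cassette. A strong Pol II cassette on the same plasmid can cut suppressor tRNA activity severalfold, even while GFP looks fine. Flanking sequence also affects tRNA transcription and processing, and a larger plasmid supplies fewer copies at equal mass. Since arginine restores the native residue, poor activity of the resulting protein isn't the explanation.

Sequence the whole gift plasmid, checking the anticodon, tRNA copy number and Pol III terminator. Then have the arginine tRNA made in the company's vector, with exactly the same flanks, promoter arrangement and copy number as the others. Check that this vector has no Pol II cassette, including a mammalian resistance gene, and cotransfect GFP separately if you need it. I'd order two or three other arginine isodecoders too, since tRNA bodies differ considerably in how well they tolerate an anticodon change.

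Compare these with serine, leucine and the original gift at three matched molar doses, say 1:1, 2:1 and 4:1 tRNA plasmid to reporter, keeping reporter constant and topping up with pUC19. Include empty vector for background readthrough, and normalize to wild-type luciferase cotransfected with each tRNA. Read at 24 and 48 hours in three independent transfections.

If the same arginine tRNA recovers in the new vector, the construct was responsible. To tell whether it was the GFP cassette, retest the gift with that promoter inactivated. If only other isodecoders work, take the best one forward. If all stay low, check abundance and charging by acid-urea northern blot.

Serine or leucine is a reasonable fallback if your protein tolerates the substitution, which you can test with ordinary missense mutants. Making those in luciferase also lets you separate readthrough from enzyme activity, which your current percentages combine.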